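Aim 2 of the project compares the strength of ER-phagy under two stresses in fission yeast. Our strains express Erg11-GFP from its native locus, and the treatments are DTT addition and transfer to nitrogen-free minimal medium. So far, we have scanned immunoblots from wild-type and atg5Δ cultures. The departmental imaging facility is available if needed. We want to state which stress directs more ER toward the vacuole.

The ranking will come from capture and delivery, measured independently of proteolysis. Free GFP appears only after the reporter reaches the vacuole and is digested there. DTT can inhibit digestion, potentially enough to make the stronger inducer look weaker. The atg5Δ control cannot reveal this, since its readout is still cleavage.

1. **Treatment.** Cultures will be divided into untreated, 10 mM DTT and nitrogen-free arms. All measurements will use matched times, beginning at 12 hours.

2. **Capture.** We will treat fsc1Δ cells, whose autophagosomes fail to fuse with vacuoles, and fix them with 1% glutaraldehyde and 4% potassium permanganate. In thin-section electron micrographs, we will count autophagosomes enclosing a membrane ring. We will report these double rings per cell, scoring more than 50 cells per arm under one selection rule. Total autophagosome numbers would include bulk autophagy.

3. **Specificity.** We will score double rings and ordinary autophagosomes in fsc1Δ yep1Δ cells. Laboratories disagree about whether this deletion is selective, so loss of double rings will support specificity only if ordinary autophagosomes persist under the same treatment.

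4. **Delivery.** We will image Erg11-GFP with Cpy1-mCherry in fusion-competent cells. Delivery will be the background-corrected ratio of vacuolar to whole-cell GFP, minus the untreated ratio.

5. **Processing.** We will tabulate free GFP / (free GFP + full-length protein) separately, using atg5Δ to test autophagy dependence.

6. **Decision.** The stress with greater capture and delivery will rank first. If that is DTT despite lower cleavage, we will suspect impaired degradation. If only blots are obtained, lower cleavage under DTT will leave the question open.

Conclusions will apply only to the doses and times tested. The fluorescence ratio is unvalidated and pH-sensitive, and the rings' ER origin is inferred from appearance. Evidence for reversed rankings is thin and their cause unproven, so we will compare all three readouts without presuming a winner.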